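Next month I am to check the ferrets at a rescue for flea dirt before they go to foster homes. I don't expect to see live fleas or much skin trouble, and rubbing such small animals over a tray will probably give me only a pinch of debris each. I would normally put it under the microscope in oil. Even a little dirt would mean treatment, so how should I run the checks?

My concern is trusting an empty slide. In dogs' fingertip brushings, wet blotting paper reads positive more often than microscopy, mainly with light contamination. In cat combings the two come out about equal, so for ferrets this is a risk I have to check.

I'll remove hair and bloody crusts from a series of brushings, halve each and have the halves read blind. One goes into liquid paraffin under a 22 × 22 mm coverslip for scanning at ×40. The other goes on folded white blotting paper, 37 × 100 mm.

Before wetting it, I'll mark leftover crusts and dark red, round or comma-shaped particles at ×40. Then I'll add three drops of sterile water and let it dry for ten minutes. Reddish halos from those particles mean dirt, crust halos are false, and unmarked ones settle nothing. A paper-only positive also calls for a look at the ferret's skin.

Dividing a pinch may be no better than testing it whole. Still, if paper finds extra real dirt, I'll begin with both tests on halves and accept either positive.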